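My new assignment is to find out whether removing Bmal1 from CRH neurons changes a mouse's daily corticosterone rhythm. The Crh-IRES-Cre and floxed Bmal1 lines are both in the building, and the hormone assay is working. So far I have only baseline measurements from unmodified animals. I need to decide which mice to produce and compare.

Habit tells me to keep Cre heterozygous, but here one copy can leave BMAL1 in paraventricular CRH neurons. Normal rhythms would then say nothing about their clock. I will instead intercross Crh(Cre/+); Bmal1(fl/fl) mice and use the Crh(Cre/Cre) quarter as knockouts, genotyping both Crh alleles. My worry about knock-in side effects is answered by testing Crh(Cre/Cre); Bmal1(+/+) controls, which must be normal for this design to stand. Since labs report mixed results, I will co-stain CRH and BMAL1 in one-copy and two-copy mice before growing the colony.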